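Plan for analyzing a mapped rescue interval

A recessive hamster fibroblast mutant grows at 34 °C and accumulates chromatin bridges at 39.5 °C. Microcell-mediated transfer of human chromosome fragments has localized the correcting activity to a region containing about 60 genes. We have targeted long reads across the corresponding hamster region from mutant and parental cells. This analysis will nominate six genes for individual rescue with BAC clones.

Candidates will be ordered chiefly by their fit to the bridging defect. Searching only for unstable essential proteins would overlook a gene that is completely inactivated but needed only at high temperature. Fitness scores obtained at 37 °C cannot reveal that need and will not lower any gene's rank.

1. Retain mutant-specific homozygous or hemizygous lesions, including deletions, premature stops, frameshifts and canonical splice changes, together with missense changes and in-frame indels.
2. Prioritize genes acting in chromosome condensation and segregation, followed by related processes such as replication and cytokinesis. Keep genes that have paralogs.
3. Choose the best functional matches among both probable loss-of-function alleles and conserved substitutions in essential genes. Split any spare slots between them, since nobody knows how common heat-sensitive nulls are.
4. Follow BAC rescue with wild-type and mutant cDNAs, and check for protein at 34 °C.
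5. Derive parental knockouts at 34 °C and test them at 34, 37 and 39.5 °C. Heat-dependent bridging that re-expression reverses will show that warmth creates the need for the gene.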